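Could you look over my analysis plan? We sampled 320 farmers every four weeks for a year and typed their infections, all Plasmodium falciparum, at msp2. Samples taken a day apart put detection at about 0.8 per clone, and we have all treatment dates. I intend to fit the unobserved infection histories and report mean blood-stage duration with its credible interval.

Your plan is sound. Single-marker duration estimates become probable lower bounds when a model can split one long infection into short episodes joined by same-genotype relapses, as happens with vivax. Your infections are falciparum, which has no dormant liver stage, so your model has no relapses to do that with.

Fit an acquisition rate for each genotype, a per-sample detection probability, and Weibull durations with mean d, shape k and scale d/Γ(1+1/k). Center the detection prior near 0.8, with a spread reflecting how many pairs you collected. Use MCMC to sample start and end times along with those parameters. Account for treatment and the protection that follows it, so that cures are not counted as natural clearance.

Check convergence and run the routine recovery test on simulated data. Falciparum duration can be underestimated when detection is poor or k is small. Your detection is good, so just look at the fitted shape. If those checks pass, report the posterior mean and credible interval as your estimate of detectable duration, as you proposed.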